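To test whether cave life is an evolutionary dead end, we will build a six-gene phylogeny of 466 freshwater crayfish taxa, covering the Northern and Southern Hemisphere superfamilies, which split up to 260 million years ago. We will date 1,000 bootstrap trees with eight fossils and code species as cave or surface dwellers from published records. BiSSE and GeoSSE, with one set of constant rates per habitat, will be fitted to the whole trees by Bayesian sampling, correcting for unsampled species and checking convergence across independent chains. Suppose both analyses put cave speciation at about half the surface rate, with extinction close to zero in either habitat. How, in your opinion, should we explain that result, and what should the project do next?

Let's ask what these models respond to. They see branching times and tip labels, and habitat is the only explanation we allow for rate differences. Yet across 260 million years, crayfish clades have diversified at very different tempos, and cave species cluster in the northern cambarids. If caves had no effect at all, that background variation could still produce a twofold contrast. It could also hide a real deficit, because slower southern lineages pull the pooled surface rate down. Convergence and bootstrap trees cannot fix this, since every run shares the same assumption.

Next we look at extinction, which is inferred mostly from an upturn in branching near the present. Uneven rates and unrecognised young species can readily obscure that signal. Near-zero extinction over such a span is implausible, and any missed cave extinction could appear as slow speciation.

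So we should treat the halved rate as a possible artefact of pooling unlike clades, which establishes neither a dead end nor safety from extinction. Next we refit within Cambaridae, compare HiSSE and GeoHiSSE with habitat-independent hidden-rate models, and simulate neutral traits on our trees to see how often the contrast arises anyway. We also compare independent cave lineages with their surface sisters and estimate returns to the surface. Only a deficit surviving those checks should be attributed to caves.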